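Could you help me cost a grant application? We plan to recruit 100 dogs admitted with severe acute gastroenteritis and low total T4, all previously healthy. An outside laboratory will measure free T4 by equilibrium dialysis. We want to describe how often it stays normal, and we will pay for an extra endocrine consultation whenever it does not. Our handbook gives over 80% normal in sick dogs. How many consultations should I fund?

The natural first move is to take 20% and fund 20 consultations, but you could need about three times that. The handbook pools your kind of patient with dogs whose total T4, and almost always free T4, is normal. With low total T4, the normal share may be 41% to 97%. That range rests on limited, inconsistent evidence with no settled explanation, so I suggest this plan.

1. Before submitting, request the laboratory's figures for euthyroid dogs with low total T4 and comparable illness, measured with the kit and reference interval you will use.

2. If none exist, state a range of 3 to 59 consultations, cost the upper end and revise after a pilot.

3. Contract a single laboratory and permit a single thaw, because changed measurement conditions can shift the proportion substantially.

4. Fund repeat thyroid tests for all recovered dogs two to four weeks after discharge. Low admission values cannot establish hypothyroidism.

5. Analyse one admission result per confirmed euthyroid dog, and give an exact binomial interval.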